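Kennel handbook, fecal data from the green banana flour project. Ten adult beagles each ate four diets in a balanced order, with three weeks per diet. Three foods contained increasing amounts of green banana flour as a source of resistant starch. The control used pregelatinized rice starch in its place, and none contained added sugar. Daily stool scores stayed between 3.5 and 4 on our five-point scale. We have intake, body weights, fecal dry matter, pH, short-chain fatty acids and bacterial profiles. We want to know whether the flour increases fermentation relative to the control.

Analyze all four diets as an ordinary crossover, with the control as the reference.

That approach can mislead when a control replaces starch with a large sugar load, such as 45% dextrose. The dogs may develop diarrhea, probably osmotic, and their high fecal pH and low fatty acids then make every starch diet look prebiotic. Our control uses digestible starch and produced normal stools, so that concern does not apply.

1. Tabulate stool scores, dry matter, intake and weight change by diet. Tolerance findings vary among laboratories, so each project should check and report its own. Our scores meet the target of 3.5 to 4, where 1 is liquid and 5 is hard.

2. Assay resistant starch in the finished foods, because cooking changes how much remains. Treat the values as approximate doses, since assays on ground food may not predict what reaches the colon.

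3. Divide each wet fatty acid concentration by that sample's dry matter fraction, using 0.30 for 30% dry matter. Even normal stools vary in water content, and this removes the dilution effect.

4. Fit each outcome with diet and period as fixed effects and dog as a random effect. This accounts for repeated sampling of the same animals.

5. Estimate every pairwise contrast and the trend across measured resistant starch levels, adjusting for multiple comparisons. A graded response is stronger evidence than a single difference.

6. Compare bacterial profiles, controlling the false discovery rate across taxa. Read diversity alongside the clinical records, because a higher value need not mean a healthier gut.

7. Report differences from the control, with confidence intervals, as effects of the banana flour diets over the range fed. There is no reason to drop the control or repeat the feeding.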